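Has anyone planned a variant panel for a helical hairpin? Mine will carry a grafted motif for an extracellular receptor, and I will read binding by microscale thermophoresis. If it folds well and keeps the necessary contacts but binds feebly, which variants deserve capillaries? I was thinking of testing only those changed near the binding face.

Include a variant whose disulfide joins the two helices at the end farthest from the motif, using scaffold residues only. Such a bond can beat motif-adjacent ones and improve apparent affinity more than tenfold, even in a parent melting around 70°C. That is known for one pair in a designed three-helix bundle, so your hairpin needs a direct comparison. Make several other single-disulfide variants along its length, preserving the contacts. Give every purified monomer a full dilution series beside the parent, however remote its bond, and keep whichever binds best.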